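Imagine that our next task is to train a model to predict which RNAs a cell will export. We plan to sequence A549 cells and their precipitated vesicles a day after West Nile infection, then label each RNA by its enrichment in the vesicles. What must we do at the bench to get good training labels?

Your labels assume that pellet RNA is cargo, but viral RNA comes down too. Heat alone removes detectable infectivity and still leaves traces. So add RNase A to clarified medium at 1 U/mL, heat at 56°C for 30 minutes, and then precipitate, treating mocks the same way. For at least one strain in these cells, endpoint RT-PCR then finds no viral RNA. Host RNA remains, with losses nobody has quantified, so your labels describe what survives treatment. Assay every pellet for viral RNA, and train only on the negative ones.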